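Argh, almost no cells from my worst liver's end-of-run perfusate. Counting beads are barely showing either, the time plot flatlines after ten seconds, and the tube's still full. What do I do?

That's almost certainly a clog, since the beads vanished too. Your cells are probably still in the tube.

1. Put the sample on ice.
2. Backflush or prime, run 10% bleach for five to ten minutes, then water for five.
3. Run beads alone. If the rate isn't steady, check the sheath, filter bubbles and tube seal, then call the core staff.
4. Pass the sample through 70 µm mesh into a new tube, which also rules out a crack. If it's stringy, first give it DNase I at 100 µg/ml for 15 minutes at room temperature, with magnesium and no EDTA.
5. Dilute about fivefold and rerun, watching the time plot.

Discard the first acquisition. Clumps can trap beads, so use a spare aliquot with beads added after filtering, or flag the count as approximate.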